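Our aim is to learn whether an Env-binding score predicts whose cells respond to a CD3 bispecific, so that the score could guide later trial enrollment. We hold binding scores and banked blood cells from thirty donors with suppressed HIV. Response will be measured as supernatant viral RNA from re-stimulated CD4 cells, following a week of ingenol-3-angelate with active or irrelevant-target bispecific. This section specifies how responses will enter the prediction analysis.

The conventional analysis labels anyone without an active-versus-control reduction a non-responder, which can confuse drug failure with an assay unable to show benefit. Ingenol-3-angelate is a PKC agonist, and such pretreatment alone can depress the second response in some donors. Misleading labels could then make a useful score look worthless.

Every donor will therefore contribute replicate cultures with vehicle (V), agonist (A), agonist plus control (C), and agonist plus active bispecific (T). With T and binding scores concealed, we will flag donors whose A/V shows a decline exceeding a prespecified allowance for replicate variation. We will verify that C/A is near one and that C leaves measurable room for a decline.

Response will be 100 × (1 − T/C), calculated from medians and accompanied by a rank test. Its association with binding will be presented overall and separately by flag. Flagged nulls will be labeled inconclusive and retained. Because support is sparse and flags are not established predictors of non-response, they will never determine trial eligibility.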